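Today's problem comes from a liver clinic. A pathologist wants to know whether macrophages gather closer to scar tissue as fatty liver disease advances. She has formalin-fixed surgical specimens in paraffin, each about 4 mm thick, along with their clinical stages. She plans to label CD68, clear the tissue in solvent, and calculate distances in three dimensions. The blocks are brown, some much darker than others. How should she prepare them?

Her distances are only meaningful if the objects she detects are macrophages. Lipofuscin and blood can stay bright after peroxide and be counted as cells. Copper sulfate dims them, but here is the thing to remember: it goes in before any antibody. If she uses it afterward, as you would on a slide, she suppresses CD68 signal too, and real cells may drop off her map. She cannot count on washing to recover them.

First she dewaxes and rehydrates. She dehydrates through graded tetrahydrofuran, or THF, delipidates overnight in 2:1 dichloromethane:THF, and rehydrates again. Alcohols can leave such blocks opaque. Next she bleaches in 28% hydrogen peroxide with 4% THF for 20 hours, dark and at 4°C, and gives two one-hour PBS washes.

Now comes the copper sulfate, at 10 mM in 50 mM ammonium acetate, pH 5. Three hours of gentle shaking in the dark at room temperature is enough. Two more hour-long PBS washes follow, then an overnight wash. Will the effect wear off? It lasts through weeks of processing, so she gains nothing by waiting.

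If pilot staining is weak, she retrieves with 10–30% formic acid for three hours and washes. Hot citrate or Tris-EDTA can destroy the specimen. She then permeabilizes, blocks, and labels at 37°C for up to four weeks, feeding antibody in gradually to avoid a dark core. Four 1:800 doses, half a week apart, give 1:200 over two weeks. Finally she washes, dehydrates in THF, delipidates in dichloromethane, and clears in dibenzyl ether.

Support for this ordering is qualitative, and not every lab sees the same benefit. In her place, you should prepare matched pieces with and without copper, plus no-primary controls, and image them identically. Measure background and background-subtracted signal separately, at edge and core, before trusting any distance.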